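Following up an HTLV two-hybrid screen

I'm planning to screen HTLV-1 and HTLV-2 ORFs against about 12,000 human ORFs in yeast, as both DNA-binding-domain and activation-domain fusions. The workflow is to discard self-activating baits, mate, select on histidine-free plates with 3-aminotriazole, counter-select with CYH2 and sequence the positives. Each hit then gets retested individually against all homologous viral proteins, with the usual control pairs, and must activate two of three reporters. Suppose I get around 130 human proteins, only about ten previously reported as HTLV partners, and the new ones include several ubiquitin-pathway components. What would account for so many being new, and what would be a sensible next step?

Let's put our screen on one side of the board and the published partners on the other, and ask how they differ. Earlier work concentrated on a few proteins, especially HTLV-1 Tax, often using candidate approaches or complexes from mammalian cells. We are testing binary pairs systematically across two viruses. Each method detects only a fraction of real interactions, and they miss different ones, so we should expect little overlap.

Could the new hits instead be yeast artefacts? Those wouldn't cancel on retesting, since we reuse the same fusions and host. But they would have to make up most of roughly 120 proteins to explain the novelty. Removing self-activators, counter-selecting with CYH2 and requiring two reporters in individual retests make that unlikely, although some real binding may never occur in an infected T cell.

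For the ubiquitin components, our comparator matters again. Proteins such as TRAFs turn up readily in two-hybrid screens, so we should judge enrichment against the 12,000 ORFs screened and their hit rates with unrelated baits. That may trim the list, but the theme is plausible, given that Tax uses ubiquitin signalling to activate NF-κB.

So we would attribute the novelty mainly to broader, less biased coverage of a sparsely mapped network. Next, we should test a representative subset, plus the ubiquitin hits, by co-immunoprecipitation or split luciferase in human cells, alongside known and random pairs. Confirmed partners can then be knocked down in T cells, reading out viral protein stability, LTR activity and NF-κB signalling.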